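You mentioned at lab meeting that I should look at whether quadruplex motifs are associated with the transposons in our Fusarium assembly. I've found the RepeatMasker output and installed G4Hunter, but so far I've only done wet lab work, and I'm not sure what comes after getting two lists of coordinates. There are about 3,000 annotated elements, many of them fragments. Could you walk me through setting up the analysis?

The next step is to count how many motifs fall in transposons, then compare that with chance. You can do it with bedtools.

First, convert both lists to BED files, which give chromosome, start and end. Chromosome names must match, and RepeatMasker starts need 1 subtracted. Remove simple repeats, low-complexity entries and RNA genes. Keep the transposon fragments, but merge overlaps. For G4Hunter, start with a 25-base window and threshold of 1.2, keeping both strands and merging overlapping hits, then repeat at 1.5.

Count with bedtools intersect -u -a g4.bed -b te.bed | wc -l, and inspect a few overlaps in the IGV genome browser. Next, use bedtools shuffle with -chrom, -noOverlapping and a chromosome lengths file to reposition the transposons 1,000 times, excluding assembly gaps and recounting each time. Observed divided by the mean shuffled count is your enrichment, and the middle 95% of shuffled counts shows the chance range.

The main trap in Fusarium is repeat-induced point mutation, which makes many transposons AT-rich and therefore poor in motifs. Measure GC with bedtools nuc and compare against regions of similar GC and length before interpreting any depletion.

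Finally, plot motifs per kilobase for each superfamily beside its background, which allows for the different fragment lengths. Try one chromosome with ten shuffles first, saving every command as you would a protocol.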